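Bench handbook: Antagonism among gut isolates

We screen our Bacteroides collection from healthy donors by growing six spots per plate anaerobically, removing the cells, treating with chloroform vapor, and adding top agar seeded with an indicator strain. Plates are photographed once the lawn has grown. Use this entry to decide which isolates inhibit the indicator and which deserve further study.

The position of clearing does not by itself identify its source. A peptide that enters agar poorly can remain on the surface and apparently travel with the molten overlay, leaving streaks and distant patches of real inhibition. Steps 3 and 4 matter most.

1. Outline every footprint before removing cells, because you will need these landmarks later. Pour consistently without needless swirling, and mark the pouring point and direction.
2. Examine the entire lawn. Log footprint clearing, attached streaks, and detached patches separately. Requiring a round halo or a minimum width would discard real producers, and patches can be mistaken for phage plaques.
3. Follow streaks back toward possible sources, but never assign a patch to the closest spot. Label any isolate crossed by a streak or patch unresolved, since it may simply lie downstream of a producer.
4. Retest candidates on individual plates, with a producer-free control. When the source is uncertain, include all six isolates. Wider spacing is no substitute, because no safe distance is known. Accept recurring inhibition even when its outline changes.
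5. Pour replicates from different directions. Streaks that follow the flow support displacement, while similar gaps on control plates suggest faulty overlays.
6. Where feasible, confirm that deleting the candidate gene reduces inhibition and complementation restores it. Shape alone cannot show that the inhibitor is a peptide.
7. Report irregular clearing qualitatively, since spreading can exaggerate potency. For comparisons, titrate peptide in broth or spot about 5 µl of serial dilutions onto a solidified overlay. Include a solvent control, because even mild acid can inhibit growth.
8. Keep candidates that inhibit their own lawn, as these producers can do so.

Evidence for streaking is limited to a few related peptides, and transport is inferred from the patterns. Readily diffusing inhibitors should still give ordinary halos.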